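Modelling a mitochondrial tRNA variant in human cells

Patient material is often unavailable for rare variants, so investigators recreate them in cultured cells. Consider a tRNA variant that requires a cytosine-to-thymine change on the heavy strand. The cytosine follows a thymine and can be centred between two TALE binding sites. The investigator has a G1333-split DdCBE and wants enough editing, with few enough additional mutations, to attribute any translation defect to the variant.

The strand bearing the cytosine dictates the design. Fuse G1333-N to the TALE recognizing that strand, here the heavy strand, and G1333-C to the TALE recognizing its complement. An arbitrary assignment risks favouring the wrong strand and giving little product. Because this rule derives from mouse cells, verify it against the reciprocal arrangement.

If genome-wide off-target editing exceeds that of untreated cells, reduce editor expression with a 3′ hammerhead ribozyme, T2A linkage or both. Levels near background are attainable, although editing of the variant may also decline and must be remeasured.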